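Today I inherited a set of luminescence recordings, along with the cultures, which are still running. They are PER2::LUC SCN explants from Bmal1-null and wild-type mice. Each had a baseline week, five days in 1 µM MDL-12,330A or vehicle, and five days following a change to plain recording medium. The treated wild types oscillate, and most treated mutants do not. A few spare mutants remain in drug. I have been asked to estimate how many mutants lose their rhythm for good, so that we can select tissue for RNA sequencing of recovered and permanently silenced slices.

The sequencing comparison depends entirely on my labels, and I cannot assign them yet. These slices have had only one washout. After prolonged MDL-12,330A, Bmal1-null explants usually need a second before they oscillate, although wild types restart immediately. If I harvest now, my permanently silenced group will probably be full of slices that could have recovered. I must keep them in culture.

First, I will check that the five days already recorded cover several of each slice's longest baseline cycles. If necessary, I will extend this stage to seven days.

Next comes the step that matters most. I will lift each washed insert into a new dish with 1.2 mL of warm, drug-free medium and 0.1 mM luciferin, seal it, and record at 36 °C for at least a further week. The wild-type and vehicle slices will get the same transfer. The spare mutants will go into fresh drug, to show whether handling alone starts a rhythm.

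Then I will subtract drift and look for repeated peaks, comparing their spacing with each slice's own baseline. Mutant cycles average about 18 hours and scatter widely, so a strict 24-hour criterion would mislabel them. Neither a bright signal nor a lone peak after transfer will count.

I will tabulate the fraction rhythmic after each washout. Only slices still arrhythmic at the end are candidates for persistent suppression, and their viability will need checking. Even then, I will describe them as unrecovered after two washouts, because I cannot show permanence.

The evidence behind this is thin. Nobody knows the best interval, or whether the delay reflects leftover drug or a need for another stimulus from fresh medium, so my own before-and-after traces are the check. I should warn the group today that there may be almost no silenced slices to sequence.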